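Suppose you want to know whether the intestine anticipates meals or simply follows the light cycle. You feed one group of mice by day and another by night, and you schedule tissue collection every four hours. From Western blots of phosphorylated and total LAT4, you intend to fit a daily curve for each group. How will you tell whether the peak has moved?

You compare the fitted peak times, but those depend on having intact protein. Quickly scraped mucosa can yield hopelessly degraded LAT4, probably because scraping mixes ruptured cells with digestive enzymes. So wash the opened gut thoroughly, give it half an hour in calcium- and magnesium-free PBS with 2 mM EDTA, and shake whole villi into fresh buffer before lysing them. Keep everything ice-cold, and inhibit both proteases and phosphatases. You spend longer, yet the rhythm stays detectable. How much protein you save is uncertain, so inspect a trial blot for breakdown before starting the time course.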